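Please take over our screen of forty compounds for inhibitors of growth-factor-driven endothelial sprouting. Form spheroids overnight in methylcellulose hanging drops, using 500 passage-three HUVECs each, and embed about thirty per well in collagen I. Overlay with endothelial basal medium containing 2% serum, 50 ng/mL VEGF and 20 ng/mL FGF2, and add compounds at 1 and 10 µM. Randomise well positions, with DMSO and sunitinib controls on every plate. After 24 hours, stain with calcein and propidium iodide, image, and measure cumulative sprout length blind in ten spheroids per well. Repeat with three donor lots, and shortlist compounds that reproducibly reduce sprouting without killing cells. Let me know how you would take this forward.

We will be reading each compound against DMSO, so let's ask what else could shorten the measured sprouts. Cell death is the obvious candidate, and calcein with propidium iodide addresses it reasonably well over 24 hours. Growth arrest is a smaller worry because sprouting over that interval depends largely on migration and invasion. Collagen batches and donor lots will shift the overall response, but controls on every plate share those effects.

Could the optics differ between treated and control wells? Some compounds fluoresce, including sunitinib, and others could alter calcein retention. However, we are measuring length rather than brightness, so moderate changes should matter little while sprouts remain traceable. Binding to serum or collagen could reduce free drug, but low serum and two doses are reasonable for a first screen.

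Then we have two growth factors acting together. FGF2 may sustain sprouting when VEGF signalling is blocked, so a selective inhibitor could look weak, and sunitinib may give only partial inhibition at lower concentrations. That limits what a negative result means, but the mixture is a legitimate stimulus if we want compounds that suppress the combined response.

The remaining issue is what the DMSO value contains. HUVEC spheroids can sprout somewhat in collagen and 2% serum without added factors, and that background may vary by donor. It does not cancel in a percentage of control. As a rough illustration, complete blockade of the induced response would read as 80% inhibition where background is a fifth of the total, but only 50% where it is half. Sunitinib cannot define that floor, because it may spare FGF2 signalling or suppress basal sprouting too.

I would run the screen with one addition: DMSO wells without VEGF or FGF2 on every plate, so we can express inhibition against each lot's induced response. I am fairly confident in the assay otherwise, and this reduces the risk of rejecting real inhibitors as irreproducible.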